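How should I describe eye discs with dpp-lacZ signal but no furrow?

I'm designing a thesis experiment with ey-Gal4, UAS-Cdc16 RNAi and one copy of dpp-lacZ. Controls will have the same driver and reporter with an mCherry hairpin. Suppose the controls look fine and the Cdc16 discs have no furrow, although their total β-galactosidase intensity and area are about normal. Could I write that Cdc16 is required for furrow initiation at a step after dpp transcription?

No, those genotypes would not support that sentence. On its own, ey-Gal4-driven Cdc16 RNAi allows a furrow to form, after which it progresses poorly. In animals that also have dpp-lacZ, the furrow doesn't form. You would be describing the combined effect of two things.

Your mCherry control can't catch this, because discs without the knockdown tolerate the reporter. The normal staining isn't reassuring either. Overall dpp-lacZ signal is not detectably changed by this knockdown, and phospho-Mad agrees with it. It is the shape of the tissue that would lead you astray.

Here is what to do.

1. Make one parent heterozygous for dpp-lacZ, so that the same vial gives you knockdown larvae with and without it. Do likewise for the mCherry cross.
2. Keep every vial at the same temperature, using conditions in which the plain knockdown still has some differentiation to lose.
3. Dissect at a matched stage, stain for Elav, and sort out the carriers by β-galactosidase staining.
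4. Classify the defect in noncarriers. If there is a furrow with photoreceptors at the posterior midline, initiation happened, however little ground was covered afterward.
5. Stain those discs for phospho-Mad as well, which gives you Dpp activity with no reporter involved.
6. Compare carrier and noncarrier knockdowns by whether a furrow is visible and by Elav-positive area over total eye field area. Don't use the lacZ stripe to call the furrow. A reproducible difference means that the reporter, or something passed down with it, changes the phenotype.

The enhancement is documented for a particular dpp-lacZ line with one hairpin and driver, so step 6 is how you find out whether your stocks share it.

In the thesis, present the noncarriers as the Cdc16 knockdown phenotype, and report any furrow loss confined to carriers as a result of the combined genotype.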